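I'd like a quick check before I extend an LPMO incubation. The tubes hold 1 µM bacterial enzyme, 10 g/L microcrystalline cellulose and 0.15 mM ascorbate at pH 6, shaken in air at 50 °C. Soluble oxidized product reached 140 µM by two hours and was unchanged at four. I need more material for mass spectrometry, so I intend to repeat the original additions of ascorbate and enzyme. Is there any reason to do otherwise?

Each oxidative cleavage uses about one ascorbate, so product divided by starting ascorbate shows roughly how much reductant is accounted for. When a reaction stalls at a ratio of 0.2–0.5, the enzyme may have died with reductant to spare, and adding more can hurt the restart. Your ratio is 140/150, above 0.9, before counting oxidized sites on the solid. Your ascorbate is essentially spent, and new enzyme would have almost nothing to drive it. Go ahead and add both, then measure again to confirm that production has resumed.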